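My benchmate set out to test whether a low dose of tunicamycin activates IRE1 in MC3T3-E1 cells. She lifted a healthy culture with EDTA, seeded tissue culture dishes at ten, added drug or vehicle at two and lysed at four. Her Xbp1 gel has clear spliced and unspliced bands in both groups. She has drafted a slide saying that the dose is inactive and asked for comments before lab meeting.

Gels like this arise when MC3T3-E1 cells are harvested while recovering from passage. Attachment and spreading are accompanied by substantial Xbp1 splicing, which peaks about six hours after plating and returns to baseline by 24 hours. Her harvest landed on that peak, and using EDTA offered no protection.

The slide's conclusion is therefore premature. Her vehicle lane correctly shows the background, but a weak drug response could be hidden within it. Subtraction would assume that the two responses add, which may be untrue as splicing nears saturation.

She should repeat the experiment with cells seeded at least 24 hours before dosing. They double roughly daily, so she should seed lightly enough to remain subconfluent. All dishes should share a surface and plating time and be harvested together, including a positive control given 2 mM DTT for six hours. She should report spliced/(spliced + unspliced) band intensity for controls as well as treated cells. If vehicle splicing exceeds that of a subconfluent culture undisturbed for about 48 hours, she should extend the wait.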